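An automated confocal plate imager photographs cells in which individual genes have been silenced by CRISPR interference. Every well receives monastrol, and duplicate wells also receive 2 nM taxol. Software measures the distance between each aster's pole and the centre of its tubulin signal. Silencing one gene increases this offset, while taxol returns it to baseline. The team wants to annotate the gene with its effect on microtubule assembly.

Begin with what generates the number. The offset grows whenever polymer is distributed unevenly around the pole. That distribution depends on nucleation, elongation and stability, in ways that remain poorly understood.

Let d be the change in assembly caused by silencing. Removing a restraint makes d positive, and removing a promoter makes it negative. Either may increase the offset, and either increase may respond to taxol. A rescued offset therefore implies altered dynamics but cannot be solved for the sign of d, however many wells are imaged.

The sign requires measurements that move in opposite directions in the two cases:

1. Chill cells for an hour, rewarm, and calculate prometaphase spindle recovery as V(t) − V(0), where V is volume. Define R as silenced recovery minus control recovery. Compare starting volumes too, since remnants can hasten regrowth.

2. Define P as polymer formed with purified protein minus polymer formed with buffer, verifying filaments microscopically. Use tubulin concentrations both below and above the assembly threshold.

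Negative R with positive P identifies a promoter, and the opposite pair identifies an inhibitor. Neither measures plus-end speed.

The premise has slim support and laboratories disagree, so test it by comparing offsets with R and P for your own hits.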